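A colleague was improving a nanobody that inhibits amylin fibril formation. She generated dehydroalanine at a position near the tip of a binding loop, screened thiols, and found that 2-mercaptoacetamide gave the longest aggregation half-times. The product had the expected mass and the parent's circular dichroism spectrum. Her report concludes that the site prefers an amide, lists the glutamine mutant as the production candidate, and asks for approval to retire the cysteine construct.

These curves come from protein whose alpha carbon was made planar and then restored in either configuration as the thiol added. She has therefore measured a D/L mixture, whereas the glutamine mutant will be purely L. The benefit might require the D epimer or a small loop rearrangement. Both are unproven possibilities, and both are compatible with her quality checks.

I would keep the cysteine construct as the production route and assume that glutamine forfeits the improvement. It could even fall below the parent. Little is known about how common this is, so she should test it directly.

She should titrate four samples together: parent, adduct, glutamine mutant and glutamine mutant exposed to both reactions. The fourth reveals any effect of the treatment itself. Unseeded fits will give k₊kₙ and k₊k₂, the products of the elongation constant with the primary and secondary nucleation constants. Reactions with about 30% preformed seeds will isolate elongation. I will approve the mutant only if it inhibits the same steps at the same doses as the adduct.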